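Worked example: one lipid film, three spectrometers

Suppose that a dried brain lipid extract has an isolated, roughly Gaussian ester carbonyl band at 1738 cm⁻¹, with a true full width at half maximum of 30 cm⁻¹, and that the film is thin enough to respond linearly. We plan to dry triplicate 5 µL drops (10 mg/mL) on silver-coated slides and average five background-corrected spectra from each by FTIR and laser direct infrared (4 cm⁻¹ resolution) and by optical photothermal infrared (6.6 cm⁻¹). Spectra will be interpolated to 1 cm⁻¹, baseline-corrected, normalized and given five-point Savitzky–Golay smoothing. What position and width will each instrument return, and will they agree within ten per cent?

My first concern is that the photothermal instrument has coarser resolution, so it could return a broader band that I might wrongly attribute to the technique. If I treat each instrument function as roughly Gaussian, the widths add in quadrature. At 4 cm⁻¹, I get the square root of 30² + 4², or about 30.3 cm⁻¹. At 6.6 cm⁻¹, I get about 30.7 cm⁻¹. The difference is around 1.5%. To broaden this band by ten per cent, I would need a resolution of nearly 14 cm⁻¹. Other instrument line shapes would alter the decimals, but symmetric broadening would not move the centre.

Next I consider the processing. Five points at 1 cm⁻¹ spacing span only 4 cm⁻¹, so Savitzky–Golay smoothing barely touches a band this wide. Interpolation adds no real resolution, normalization leaves width unchanged, and an isolated band makes the baseline easy to place.

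I also wonder about the reflective substrate and uneven drying. A thick rim could flatten the peak in the reflection measurements and inflate its width, but the stated linear response excludes that. Standing waves above silver can change the relative heights of widely separated bands, yet the wavelength changes by under two per cent across this band's width. I would expect at most a modest skew or a shift of a few wavenumbers, well short of spoiling the comparison.

I therefore expect all three instruments to put the band at about 1738 cm⁻¹, with widths of roughly 30.3 cm⁻¹ for FTIR and laser direct infrared and 30.7 cm⁻¹ for optical photothermal infrared. They should agree comfortably within ten per cent.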